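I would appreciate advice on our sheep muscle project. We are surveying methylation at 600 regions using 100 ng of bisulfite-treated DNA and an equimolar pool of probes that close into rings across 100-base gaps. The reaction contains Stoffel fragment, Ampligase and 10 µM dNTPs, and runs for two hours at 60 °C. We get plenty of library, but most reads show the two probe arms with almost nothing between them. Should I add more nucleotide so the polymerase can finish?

Try much less. In this chemistry, raising dNTPs can reduce the share of circles carrying inserts, whatever the enzyme's Km suggests. Correct closure competes with empty and chimeric products, and your healthy yield includes those. Even 5 nM in 25 µL provides 125 fmol, while copying every target once needs only a few.

1. Move to 50 nM dNTPs and a 16-hour fill at 50 °C. Your brief, hot incubation is probably costing inserts too.
2. Alongside it, complete a grid of 5, 50 and 500 nM at 50 and 53 °C with all 600 probes. This check matters because findings are mixed across labs and may not transfer to sheep.
3. Sequence each reaction. Count inserts, empties with fewer than five bases between arms, mismatched arm pairs and unrelated reads.
4. Shortlist conditions rich in inserts, then keep whichever gets the most regions to 20 reads.

Even after tuning, plan on roughly 300 usable regions, because equimolar probes capture unevenly. Any indispensable regions may be better measured by multiplex amplicon sequencing.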